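# A 35 °C pulse of hsp70-CycE sends salivary gland nuclei into S phase nearly together

To study replication initiation in Drosophila salivary glands, you can induce S phase with hsp70-CycE, and the natural choice is the standard 37 °C heat shock. The milder 35 °C works better. In late third instar hsp70-CycE; SuUR larvae, 30 minutes at 35 °C produces groups of very early S-phase nuclei in every gland 70 minutes after the pulse. All nuclei label with EdU by 90 minutes, which suggests that entry spans about 20 minutes.

After 30 minutes at 37 °C, entry begins in some glands by 70 minutes but is scattered, and full labeling takes two to three hours, although the exact size of this gap is less certain. One possible, unproven explanation is that cells recover unevenly from a transcription block at 37 °C, though other heat stress could also delay entry.

## Procedure

1. Choose larvae shortly before pupation, when few nuclei are still in a natural S phase.
2. Heat shock them for 30 minutes at 35 °C.
3. Let them recover at room temperature.
4. Dissect 70 minutes after the pulse to catch the first nuclei entering S phase, or at 90 minutes to have all nuclei replicating.
5. Label the glands in 4 µM EdU for 7–10 minutes and fix immediately.

Confirm the timing in your stock at 70 and 90 minutes, alongside stage-matched unshocked larvae, whose glands do not label fully. Score replication patterns as well as the labeled fraction, since full labeling alone does not establish synchrony.

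## Where it applies

The method works for early S phase in late third instars and newly formed prepupae. Synchrony is useful but incomplete, so nuclei on one slide still differ in stage. Induced early patterns match natural ones in regions such as 56A–57B.

Beyond about three hours after the pulse, you cannot tell which nuclei are in an induced S phase, and replication appears to stall in mid S phase. Use unshocked larvae to study late replication. If you only need every nucleus replicating, without synchrony, 37 °C still works.

These timings apply to SuUR mutants reared at 18 °C. Don't assume they carry over to other backgrounds, rearing temperatures, pulse settings or younger larvae. The benefit isn't established for other tissues or heat-shock transgenes, but 35 °C is the place to start in similar systems.

When you need salivary gland nuclei to enter S phase together with hsp70-CycE, pulse for 30 minutes at 35 °C instead of 37 °C.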